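On a cold gel containing potassium, certain folded single strands of guanine-rich DNA trail just behind unfolded DNA. Assemblies of several strands run there too, so the single strands are easily misclassified. Wherever different molecules can reach the same part of a gel, naming one requires a second property.

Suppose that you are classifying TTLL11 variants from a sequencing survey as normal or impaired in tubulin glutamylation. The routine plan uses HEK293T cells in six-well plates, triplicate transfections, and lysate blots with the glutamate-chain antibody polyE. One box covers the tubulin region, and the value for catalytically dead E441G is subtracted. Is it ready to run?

Like the slow zone of the DNA gel, that box holds more than its label admits. An unidentified TTLL11 substrate lies between α- and β-tubulin and remains glutamylated when microtubule binding is impaired. Variants with that defect could therefore be classed as normal. E441G does not generate this signal, so subtracting it corrects none of the bias. Amend the plan before starting.

1. Run wild type, empty vector, E441G and binding-defective I594W beside the variants.
2. Use a 10% gel with 74:1 acrylamide:bis, pH 9 Tris and tubulin-separating SDS, initially at 150 V for 80 minutes.
3. Identify α and β with their own antibodies.
4. Check that I594W loses tubulin signal and keeps the middle band.
5. Classify variants on β polyE over total tubulin, at comparable enzyme expression, leaving the middle band out.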